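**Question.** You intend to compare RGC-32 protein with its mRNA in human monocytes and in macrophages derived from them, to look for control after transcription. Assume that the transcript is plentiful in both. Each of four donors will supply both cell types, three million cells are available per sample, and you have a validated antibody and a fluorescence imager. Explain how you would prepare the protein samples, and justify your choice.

**Model answer.** Variation between donors is a natural concern, but pairing the cell types within each donor accounts for it.

The design infers biology from a mismatch between two quantities that are extracted separately. In any such ratio, material left unrecovered on one side passes for a real deficit. Here, poorly solubilised RGC-32 would lower the apparent protein per transcript, perhaps to zero, and be mistaken for translational silencing or rapid destruction. Recovery need not be equal in the two cell types, and normalising to actin cannot correct a loss peculiar to the target.

There is a specific reason for caution. In B cell lines, direct lysis in 4% SDS understates RGC-32, and 300 mM NaCl both enhances existing bands and reveals missing ones. The evidence is qualitative and the mechanism untested, so a benefit in monocytes or macrophages is a possibility to be checked.

I would wash each sample twice in cold PBS and divide it into two pellets of 1.5 million cells. One would receive 75 µL of 4% SDS sample buffer, and the other the same buffer containing 300 mM NaCl. After identical sonication and heating, I would run them beside a known expresser treated likewise, and quantify whole, unsaturated bands against a loading control. Given a reproducible gain, I would use salt for all samples, and look for remaining losses by titrating it and re-extracting any insoluble material, before attributing any shortfall to synthesis or degradation.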